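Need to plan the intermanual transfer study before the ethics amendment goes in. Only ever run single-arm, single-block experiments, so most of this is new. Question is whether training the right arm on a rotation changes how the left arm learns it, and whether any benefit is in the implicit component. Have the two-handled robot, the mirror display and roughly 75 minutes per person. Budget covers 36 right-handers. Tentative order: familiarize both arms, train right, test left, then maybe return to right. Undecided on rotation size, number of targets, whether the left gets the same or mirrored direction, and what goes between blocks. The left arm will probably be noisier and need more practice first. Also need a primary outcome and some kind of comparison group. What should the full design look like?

I'd randomize two groups of 18. One trains the right arm on a 45° rotation, the other makes the same number of right-arm reaches with normal feedback, and both then learn the rotation with the left. That controls for practice and fatigue. Counterbalance direction across people, but keep it the same on screen for both arms, where transfer is usually seen. Mirroring is better saved for a follow-up on coordinate frames.

Use a shared midline start and three targets, 10 cm away, at straight ahead and 30° to either side. Ask for quick slicing movements, hide both arms, and measure hand angle at peak velocity.

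Familiarize with 60 left-arm and 30 right-arm trials, then record 45 baseline trials per arm, including 15 without a cursor. Follow with 180 right-arm training trials, 9 right-arm probes, 9 left-arm probes, 120 left-arm training trials and 15 final left-arm probes. On probes, remove the cursor and tell people to drop any strategy and reach straight at the target. Rehearse this in baseline. About 510 trials at six seconds each leaves time for setup and rests.

Keep probes in those blocks rather than mixing them into training. The pretrained group will probably aim more at first with the left arm, so occasional failures to stop would look like faster implicit learning. Instead, have everyone report their aim aloud against numbered landmarks before each left-arm training reach, and subtract it from hand angle. Reporting can encourage aiming, so keep it identical across groups, and allow about five extra minutes.

Between arms, allow a fixed one-minute pause with no washout, which would remove what you want to transfer. Script the switch instructions, since hinting that the rotation continues will change aiming. I'd drop the return to the right arm unless interference interests you, but list it as optional in the amendment.

Make the primary outcome the group difference in baseline-corrected left-arm probes before left training, which estimates implicit transfer. The key secondary outcome is hand angle over the first 18 left-arm cursor trials, capturing total benefit, with hand angle minus aim tracking implicit learning and the final probes checking its endpoint.

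Expect implicit transfer to be only a few degrees. Eighteen per group gives 80% power for roughly d = 1, so pilot left-arm probe variability first, and lengthen the probe blocks if it's high. Request approval for pilots and replacements now.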